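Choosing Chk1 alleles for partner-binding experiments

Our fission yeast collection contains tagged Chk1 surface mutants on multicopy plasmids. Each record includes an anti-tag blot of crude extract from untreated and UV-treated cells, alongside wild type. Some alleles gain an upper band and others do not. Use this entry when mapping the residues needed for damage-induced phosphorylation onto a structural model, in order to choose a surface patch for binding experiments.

1. Mark alleles with clear induced shifts as positive, and leave the others uncolored. Multicopy expression lowers the shifted fraction, and a mutation can hide it altogether while wild type remains visible. Mapping those alleles as negative could send you to the wrong patch.
2. Prepare untreated and irradiated extracts of every uncolored allele, wild type, S345A and empty vector. Keep them cold, with phosphatase and protease inhibitors, to preserve the signal.
3. Immunoprecipitate the tag from 10 mg of protein. This collects far more Chk1 than a lane of extract holds.
4. Blot equal portions for phospho-S345 and the tag. The first detects phosphorylation without needing a shift, and the second measures recovery. Keep both enrichment and phospho-specific detection, because their separate contributions are unknown.
5. Mark any reproducible induced phospho-band as positive, since even a faint one shows that phosphorylation persists.
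6. Map "no detectable S345 phosphorylation" only where that band is absent, recovery resembles wild type, wild type responds and negative controls are blank. Repeat poor recoveries before choosing a patch, because missing protein also produces an empty lane.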